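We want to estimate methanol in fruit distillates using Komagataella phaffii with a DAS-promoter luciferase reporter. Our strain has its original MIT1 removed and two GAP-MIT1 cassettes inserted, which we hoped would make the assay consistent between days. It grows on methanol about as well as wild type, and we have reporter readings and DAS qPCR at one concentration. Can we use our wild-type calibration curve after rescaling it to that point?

No, because rescaling assumes that the curves have the same shape. One GAP-driven MIT1 copy undersupplies the activator on methanol, weakening DAS expression and slowing growth. A second can repair growth without recovering the normal concentration response, which is the property your assay relies on.

Put the reporter in a strain with MIT1 under its native promoter. Expose that strain and your present one to 0, 0.01, 0.1 and 1% methanol for two to three hours. Measure light output along with MIT1, AOX1 and DAS transcripts. Normalize the RNA to ACT1 and express every value relative to the native-promoter strain on glucose.

Expect native target expression to peak around 0.1%. Add standards below that peak and run unknowns at two dilutions, since high and low concentrations can give similar signals. Use spiked samples too, because ethanol represses these promoters.

If you keep the GAP strain for other work, compare its formaldehyde clearance with the control by Nash assay over several days. Choose its copy number by clearance and growth together, as more activator is not automatically better.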